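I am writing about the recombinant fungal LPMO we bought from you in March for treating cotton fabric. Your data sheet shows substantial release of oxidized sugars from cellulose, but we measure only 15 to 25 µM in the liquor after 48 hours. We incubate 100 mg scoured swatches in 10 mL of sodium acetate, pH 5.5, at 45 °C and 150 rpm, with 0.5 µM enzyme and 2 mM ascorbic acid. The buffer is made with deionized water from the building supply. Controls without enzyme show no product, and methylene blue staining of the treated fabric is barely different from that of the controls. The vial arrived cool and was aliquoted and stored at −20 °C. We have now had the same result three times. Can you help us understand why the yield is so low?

The likeliest explanation is that cotton offers little accessible surface, and the unbound enzyme then inactivates itself. Your yield represents only 30 to 50 soluble products per enzyme molecule, although more oxidation may remain on the fabric.

I would address these causes in order:

- Cotton is highly crystalline and yields far less than the swollen cellulose often used for activity testing. Rinse out scouring residues, presoak overnight and use 300 to 500 mg per 10 mL.
- Trace copper in the water speeds ascorbate oxidation at 45 °C, which generates damaging peroxide and can exhaust the reductant. Try ultrapure water, 30 to 37 °C and 0.5 mM fresh ascorbate, replenished twice daily if the test below shows depletion.
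- The enzyme may lack copper. Unless supplied copper-loaded, incubate it with equimolar copper sulfate for 30 minutes, then desalt.

To distinguish these, run fabric alongside the data sheet substrate, sampling at 2, 6, 24 and 48 hours. Good yield on the reference alone points to accessibility. If fabric stalls early, recovery with fresh enzyme alone indicates inactivation, while recovery with ascorbate alone indicates depletion. Try them separately before combining them, since usable ascorbate may remain and more could harm the fresh enzyme. If the reference fails even under data sheet conditions, send us the lot number and results.

Methylene blue can miss modest surface oxidation and does not detect C4 oxidation, so digest a washed swatch with LPMO-free cellulase and measure the oxidized sugars released.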